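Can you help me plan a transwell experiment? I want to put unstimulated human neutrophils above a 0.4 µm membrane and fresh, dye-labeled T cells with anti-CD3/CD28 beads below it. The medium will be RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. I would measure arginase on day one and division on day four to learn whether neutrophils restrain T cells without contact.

Let division establish the direction. In this medium, transferred neutrophil supernatant boosts proliferation after 24 hours of conditioning despite substantial arginase activity, then suppresses it at 48 to 72 hours through arginine depletion. Continuous exposure across a membrane may behave differently. Add T cells after neutrophils have conditioned the wells for 30 minutes or 24, 48 or 72 hours, with and without 1 mM nor-NOHA from the outset. Include neutrophil-free wells with and without drug. Attribute suppression to arginine loss only where both the inhibitor and, separately, 1,000 µM starting arginine prevent it.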